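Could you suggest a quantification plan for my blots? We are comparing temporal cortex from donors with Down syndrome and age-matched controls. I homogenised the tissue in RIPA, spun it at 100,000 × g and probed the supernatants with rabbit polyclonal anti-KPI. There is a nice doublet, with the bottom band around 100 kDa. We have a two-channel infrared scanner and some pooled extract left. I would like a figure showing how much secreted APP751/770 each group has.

Assign the bands before measuring, because adding the pair together could inflate every value. Anti-KPI can detect a species near 100 kDa that neither sAPPα nor sAPPβ antibodies recognise. It might be immature APP or APLP2. This rests on one antiserum and a few cortical extracts, so test yours.

1. Separate your pool on a 7.5% gel. Image rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in different channels, with anti-sAPPβ in parallel lanes if it is also rabbit.
2. Find the KPI band coinciding with the upper sAPPα band. The lower sAPPα band comes from APP695, which lacks KPI, and validates nothing.
3. Measure only that upper KPI band, using a fixed box ending at the intensity minimum above the 100 kDa band. Sample background away from both, normalise to loading, and log the bottom band as unidentified.
4. Label your figure "APP-KPI immunoreactivity". Your spin leaves RIPA-solubilised full-length APP in the supernatant, and it overlaps the secreted forms.

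To compare secreted APP751/770, quantify the upper band from each cleavage-specific antibody.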